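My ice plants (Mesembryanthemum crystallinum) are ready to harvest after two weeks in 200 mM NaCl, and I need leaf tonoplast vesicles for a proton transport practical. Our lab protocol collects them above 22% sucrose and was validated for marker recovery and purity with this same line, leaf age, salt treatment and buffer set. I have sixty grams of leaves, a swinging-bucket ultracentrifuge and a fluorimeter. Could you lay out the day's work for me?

Use your existing protocol. A 22% layer fails when the tonoplast is denser than about 1.09 g/mL, as it appears to be in Salicornia bigelovii shoots. For an uncharacterized succulent halophyte, I would therefore begin by mapping markers along a continuous gradient. Your lab has already validated recovery as well as purity for this exact material, so that extra run is unnecessary.

1. Chill the rotors and solutions. Make the buffers exactly as validated, including the osmoticum, EDTA and magnesium. The last two affect ribosome retention and hence where endoplasmic reticulum bands.
2. Homogenize the leaves in cold buffer and filter through cheesecloth.
3. Clear debris and large organelles with your usual spin, typically about 10,000 × g for 15–20 minutes at 4°C.
4. Pellet microsomes from the supernatant, typically at 100,000 × g for about an hour, and resuspend them gently.
5. Layer the suspension over 22% (w/w) sucrose. Use your protocol's settings, which will probably be near 100,000 × g for two to three hours at 4°C.
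6. Collect the band on top of the sucrose. Dilute it in resuspension buffer, pellet it again, and take it up in a small volume. Avoid carbonate or urea washes, which open vesicles and inactivate pumps.
7. Measure protein so that every student group receives the same amount.
8. Test one aliquot with a pH-sensitive dye such as quinacrine. Adding magnesium and ATP should quench fluorescence, and ammonium should restore it. Bafilomycin should prevent the quench in a parallel aliquot. Together, these responses show sealed vesicles with working V-ATPase.
9. Keep the vesicles on ice for use that day. Otherwise, snap-freeze single-use portions, store them at −80°C, and test a thawed one before the class.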